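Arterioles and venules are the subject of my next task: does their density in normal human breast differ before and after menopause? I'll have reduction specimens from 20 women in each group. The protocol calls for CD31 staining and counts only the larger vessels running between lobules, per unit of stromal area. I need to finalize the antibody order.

Do I need CD36 as well? It matters for capillaries inside normal lobules, which can carry it without detectable CD31. That finding varies between labs, and I'd check it with a co-stain if capillaries were part of my count.

But I'm scoring only larger interlobular vessels. These are CD31-positive and largely CD36-negative, so another antibody would add next to nothing. Consistent size criteria and blinding to menopausal status deserve the effort instead. I'll order CD31 and follow the protocol as written.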